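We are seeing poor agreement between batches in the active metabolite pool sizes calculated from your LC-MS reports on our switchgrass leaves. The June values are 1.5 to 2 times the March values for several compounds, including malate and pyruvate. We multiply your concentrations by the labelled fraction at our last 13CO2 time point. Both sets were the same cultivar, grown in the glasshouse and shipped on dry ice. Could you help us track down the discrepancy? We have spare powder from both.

The quickest test is for us to extract both powders side by side and run them in one batch with fresh standards. Please send about 100 mg each from four to six samples per harvest, on dry ice. Meanwhile, compare the total concentrations and labelled fractions separately, since that shows which term has shifted.

These are the causes I would consider, likeliest first:

1. Calibration or extraction differed between our runs. A similar shift across several compounds points this way, and the gap would disappear on reanalysis. We would check the standards, internal standard recovery and dilution factors, then requantify. Labelled internal standards added at extraction would also correct for ion suppression.

2. The weight basis differed. Fresh versus dry weight would usually give a larger gap, but leaf water content, frost on the powder or a weighing convention could contribute. Nearly all compounds would move together. Drying a weighed aliquot and measuring chlorophyll would test this.

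3. The plants really differed. June brings more light and heat even in a glasshouse, and leaf age and harvest time also affect these pools. This is likely if the gap survives reanalysis and varies by compound. Compare your glasshouse logs and any assimilation rates.

4. The labelling differed. If the fractions account for the gap, check that the last time point, gas enrichment and natural abundance correction matched, and that both curves had levelled off. Slow labelling of non-photosynthetic malate can inflate its estimate even at a plateau, though this would not explain pyruvate. The excess varies and may be small. To check it, regress percent unlabelled malate on percent unlabelled aspartate (which is nearly all active) across 0 to 20 s samples, if you have them, and compare 100 minus the intercept with your final labelled percentage.

5. The March material lost metabolites through shading before freezing, thawing or storage. Pyruvate is much more vulnerable than malate, so this is unlikely to explain both. March values falling further on reanalysis would suggest storage losses.

If the gap disappears, use the new values and rerun the remaining samples together. If it persists, treat harvest as a block in your analysis. Either way, keep a pooled powder in aliquots at −80 °C to include with every future batch.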